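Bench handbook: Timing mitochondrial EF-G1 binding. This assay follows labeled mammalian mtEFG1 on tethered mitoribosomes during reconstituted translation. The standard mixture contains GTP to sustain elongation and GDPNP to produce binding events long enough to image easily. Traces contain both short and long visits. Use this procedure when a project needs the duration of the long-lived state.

1. Run GTP alone and three GDPNP:GTP ratios at constant total nucleotide. One mixture can mislead, because a bound factor may escape by trading analog for GTP. This is inferred for bacterial EF-G and needs testing for mtEFG1.

2. Fit two exponentials to each condition independently, correcting for bleaching. Sharing the slow lifetime would conceal any lengthening.

3. Plot slow fraction and slow lifetime against ratio, because they answer different questions. A rising fraction alone fits an intrinsic lifetime. If both rise, exchange is supported, so state the ratio with every duration.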